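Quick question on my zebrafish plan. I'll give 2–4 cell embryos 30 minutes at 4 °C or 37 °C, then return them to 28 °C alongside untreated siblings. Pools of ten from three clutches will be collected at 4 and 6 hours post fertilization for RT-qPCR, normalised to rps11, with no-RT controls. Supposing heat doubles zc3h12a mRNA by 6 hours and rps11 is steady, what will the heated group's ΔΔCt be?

It will be about −1, taking heated minus untreated siblings at 6 hours and assuming that both assays amplify at close to 100% efficiency.

Twice as much zc3h12a template reaches threshold one cycle earlier, while rps11 stays where it was. So if the untreated pools had a ΔCt of 8, for example, the heated pools would have a ΔCt of 7. The difference is −1, and 2 raised to the power of minus ΔΔCt gives you back the twofold change.

The thing I pause over is staging, because temperature changes the pace of development, and you are sampling while maternal transcripts are being cleared and zygotic ones are appearing. Could the heated embryos just be further along? They spend only 30 minutes at 37 °C. Even if they developed roughly half as fast again throughout that time, they would gain only about 15 minutes, and heat that severe may not speed them up at all. For that to explain your result, zc3h12a would normally have to double in about a quarter of an hour around shield stage, which would be an exceptionally steep rise. Such a small offset is an unlikely explanation, and it would not alter the Ct arithmetic anyway. The cold group could lag by more, roughly the half hour of treatment plus some recovery, but it does not enter this comparison.

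I would work out ΔΔCt within each clutch, using that clutch's own untreated 6-hour pool, and then average the three values. Do the statistics on that scale and convert to fold change afterwards. Individual clutches will scatter a little, but with a true doubling they should centre on −1.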